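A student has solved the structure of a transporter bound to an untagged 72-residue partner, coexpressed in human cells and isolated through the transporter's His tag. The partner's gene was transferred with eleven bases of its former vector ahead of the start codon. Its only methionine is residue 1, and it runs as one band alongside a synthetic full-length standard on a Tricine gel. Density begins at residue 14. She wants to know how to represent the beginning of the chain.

A map averages many particles, so residues disappear if they are either absent or variably positioned. Absence becomes a concern when leftover cloning bases may divert ribosomes to an early internal methionine, yielding a shorter chain that still assembles. That route needs a second in-frame start, and this partner has no internal methionine. Its migration agrees, since losing thirteen residues would remove about 1.4 kDa. Variable positioning is therefore the reasonable reading. She should model from residue 14 and describe the preceding segment as unresolved, without making new constructs.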